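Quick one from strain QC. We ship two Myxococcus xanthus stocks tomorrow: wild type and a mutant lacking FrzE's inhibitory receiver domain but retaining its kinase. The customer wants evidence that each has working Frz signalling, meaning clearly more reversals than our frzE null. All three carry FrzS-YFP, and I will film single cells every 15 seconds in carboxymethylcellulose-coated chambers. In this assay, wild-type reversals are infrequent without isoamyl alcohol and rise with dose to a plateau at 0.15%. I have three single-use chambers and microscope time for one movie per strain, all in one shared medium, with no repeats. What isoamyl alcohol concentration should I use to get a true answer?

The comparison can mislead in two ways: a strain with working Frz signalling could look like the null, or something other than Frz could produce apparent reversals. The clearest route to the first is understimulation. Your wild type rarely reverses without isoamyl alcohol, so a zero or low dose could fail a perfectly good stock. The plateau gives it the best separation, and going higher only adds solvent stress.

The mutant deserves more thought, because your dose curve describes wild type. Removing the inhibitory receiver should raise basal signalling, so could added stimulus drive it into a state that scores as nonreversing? When the alcohol activates the pathway, FrzE phosphorylates itself and passes phosphate to the regulators that swap the cell's poles. Its receiver normally restrains that flow. Deleting the receiver and stimulating strongly both push the same way, and a switch that must reset between events need not keep cycling under unlimited drive. The mutant thus has little to gain from a high dose and could lose its whole readout, with no second movie to explain why.

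That argues for partial stimulation, but it neither proves a collapse nor locates one. Those points rest on a small amount of experimental data on the strain: above about 0.075% it tends to stop reversing, while below that it outpaces wild type. The molecular cause remains unresolved, and only a mutant dose series would fix the boundary in your hands. Wild type is already responding before its plateau, so there is room to serve both.

Use 0.05% isoamyl alcohol for all three strains, verifying reversals by FrzS-YFP pole switches. Both sound stocks should then exceed the null, whereas 0.15% carries a serious risk of falsely failing the mutant.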